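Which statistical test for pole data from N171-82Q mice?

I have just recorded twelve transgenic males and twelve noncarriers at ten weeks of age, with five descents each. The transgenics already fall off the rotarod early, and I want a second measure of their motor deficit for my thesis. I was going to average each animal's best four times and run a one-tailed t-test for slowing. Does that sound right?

Testing only for slowing is a common choice, but it assumes that clumsy mice take longer, and it cannot detect the reverse. At 6 to 10 weeks, N171-82Q mice may well get down sooner than noncarriers, with slowing in males appearing around 14 weeks. BACHD mice, which also struggle on the rotarod, can be quick from 2 months to a year. Your expectation has to fit the line, its age and the task.

Use a two-tailed test, and take more than one number from each recording. Note the delay before moving, the time to turn, the total time, and any slide or fall. Keeping the best four trials could favor slides, so run the comparison again on controlled descents only, stating how many trials each genotype lost. If your transgenics are fast and make more errors, that is consistent with their rotarod deficit.

The age pattern comes from a single laboratory, and pole findings elsewhere are mixed. Confirm the direction in a small, previously untested group before building a chapter on it.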